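Have you ever wondered how removing an important protein could change nothing? Malaria parasites can be engineered to make a transport protein only while given a drug. Yet those kept on the drug may already have poor transport, possibly because expression is incomplete. Withdrawal then makes little difference, and the protein seems unimportant.

Something similar troubles people who study RNA splicing. Their standard neutral insert may harbour a motif that suppresses a splice site, so a candidate that really suppresses it looks ordinary. In each case, the control has already travelled in the direction that the experiment was meant to go.

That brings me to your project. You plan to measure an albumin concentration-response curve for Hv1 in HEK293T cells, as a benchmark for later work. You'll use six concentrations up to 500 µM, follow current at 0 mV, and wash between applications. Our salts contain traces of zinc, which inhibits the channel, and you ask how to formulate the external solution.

Whatever you add to deal with that zinc will also define the bottom of your curve. A chelator would put your zero-albumin cells in the position of the drug-fed parasites or the suppressing insert. In HEK293T cells, 1 mM EGTA or EDTA moves activation by about −40 mV, nearly as far as your top dose would. With EGTA present, albumin has no further effect, probably because both favour the activated voltage sensor. You would get a flat curve from a working activator.

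Please use just 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5, and expect a half-maximal response near 75 µM. Keep EGTA in a separate aliquot, to test with and without albumin at the same pH. Before attributing your curve to binding rather than zinc removal, repeat it on H140A, which holds zinc weakly, and confirm association by FRET.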